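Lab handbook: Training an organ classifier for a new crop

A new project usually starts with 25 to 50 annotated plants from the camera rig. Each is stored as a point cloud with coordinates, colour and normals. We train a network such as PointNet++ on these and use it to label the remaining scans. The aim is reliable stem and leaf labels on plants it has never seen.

Tune coordinate jitter over a range that includes visibly destructive amounts. Noise matched to the rig's precision can be ten or more times too weak.

1. Rescale each plant to height 1, so that settings are comparable across plants.
2. Calculate normals now, so that they describe the intact surface.
3. Add fresh, independent Gaussian noise to every coordinate whenever a training cloud loads. This probably discourages memorising positions. Keep colours, normals, labels and evaluation clouds as they were.
4. Turn off clipping, which would silently cap the noise.
5. Run standard deviations of 0, 0.02, 0.04, 0.08 and 0.12 with several seeds. Ignore appearances, because unrecognisable organs can accompany a stem F1 gain of around 15 points.
6. Extend the range until validation stem F1 levels off, and pick within that plateau. Class averages dilute the effect.
7. Check that held-out loss has stopped climbing, then confirm on untouched plants, because support for this practice is narrow.

Always retain the small settings. With coordinates alone or normals recomputed after jittering, heavy noise is untested and may hurt.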